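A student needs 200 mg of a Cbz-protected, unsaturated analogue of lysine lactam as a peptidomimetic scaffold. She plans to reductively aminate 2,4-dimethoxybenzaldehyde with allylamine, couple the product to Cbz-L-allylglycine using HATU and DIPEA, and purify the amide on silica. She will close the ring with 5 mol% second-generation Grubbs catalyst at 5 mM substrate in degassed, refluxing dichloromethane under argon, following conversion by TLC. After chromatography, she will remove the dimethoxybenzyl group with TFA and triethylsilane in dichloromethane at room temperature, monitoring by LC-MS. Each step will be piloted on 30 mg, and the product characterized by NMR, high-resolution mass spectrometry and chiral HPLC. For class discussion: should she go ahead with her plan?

Drawing out the diene, we can count nitrogen, the carbonyl carbon, the alpha carbon, two methylenes and two alkene carbons in the new ring. That gives the seven-membered lactam she wants, with loss of ethylene.

Metathesis works best when the two alkenes can meet easily and nothing binds the ruthenium strongly. A secondary allyl amide would be troublesome because its preferred trans geometry holds the ends apart. Her dimethoxybenzyl group makes the amide tertiary, so the folded rotamer is accessible. A free amine could poison the catalyst, but both nitrogens are acylated by then, and silica purification removes leftover amine. Working at 5 mM discourages oligomers. Ruthenium hydrides can move the allyl double bond, although degassed dichloromethane at about 40°C is mild, and NMR would reveal the isomer.

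Deprotection deserves the closest look, since amide nitrogens give up benzyl-type groups less readily than ether oxygens do, and we need Cbz to survive. Here two methoxy groups stabilize the departing cation, making cleavage with TFA at room temperature reasonable, if possibly slow. Cbz generally needs stronger acid or heat for rapid loss. Could TFA and triethylsilane reduce the alkene? That requires protonation to a reasonably stable cation, which this unconjugated, disubstituted double bond doesn't offer. The silane should mainly trap the dimethoxybenzyl cation, and the pilot with LC-MS will show her when to stop.

Racemization during coupling to a secondary amine is conceivable, but carbamate protection suppresses it and chiral HPLC checks the outcome. Scale is manageable too: 200 mg is about 0.77 mmol, so allowing for losses we need roughly 250 to 350 mL of solvent for the ring closure.

She should go ahead as planned. I'm fairly confident in the route, and the remaining risks are mostly slow deprotection or modest yield, which her pilots should expose before she commits much material.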